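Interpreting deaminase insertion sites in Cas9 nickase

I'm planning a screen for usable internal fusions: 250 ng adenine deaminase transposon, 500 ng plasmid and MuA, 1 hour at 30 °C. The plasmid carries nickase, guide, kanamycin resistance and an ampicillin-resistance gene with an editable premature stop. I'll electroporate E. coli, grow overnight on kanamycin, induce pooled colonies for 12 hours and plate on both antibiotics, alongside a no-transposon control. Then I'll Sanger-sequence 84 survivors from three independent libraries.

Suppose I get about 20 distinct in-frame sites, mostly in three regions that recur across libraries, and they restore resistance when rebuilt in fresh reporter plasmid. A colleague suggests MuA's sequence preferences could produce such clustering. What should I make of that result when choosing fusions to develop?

Let's put rough numbers on the library. Assuming a 1.5 kb transposon and a 9 kb plasmid, we have about 0.25 and 0.08 picomoles, or some fifty billion plasmids. Molecules are plentiful, so the bottleneck is the number of transformants carrying insertions. About half the insertions will land in Cas9, and one in six of those will have the right orientation and frame. If we recover 100,000 insertion clones, we get roughly 8,000 candidates across about 1,370 codons.

Now we add our colleague's concern. MuA does have preferences, but they involve a short, degenerate sequence found throughout a gene. They can make one position much commoner than its neighbour, and they would recur in every library, so recurrence alone doesn't exclude them. To explain our pattern, though, they would have to concentrate many distinct insertions in three regions while starving the rest of a 4 kb gene. Protein tolerance is the likelier explanation. More decisively, the rebuilt fusions restore resistance in fresh reporter. Bias can affect which working sites we find, but it cannot make a broken fusion work.

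What might saturate? With 12 hours of induction and multiple plasmid copies, modest editing could be enough for survival, so adequate and excellent editors may both give colonies. With 84 colonies over 20 sites, we also have only about four observations per site. That limits ranking without undermining the hits.

So we should treat the three regions as permissive and go ahead with a few rebuilt fusions from each. We choose among them by measured editing efficiency, window and off-target activity in the intended cells, giving colony frequency little weight. We would only need to sequence the unselected library if we wanted to claim that other regions cannot tolerate insertion.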